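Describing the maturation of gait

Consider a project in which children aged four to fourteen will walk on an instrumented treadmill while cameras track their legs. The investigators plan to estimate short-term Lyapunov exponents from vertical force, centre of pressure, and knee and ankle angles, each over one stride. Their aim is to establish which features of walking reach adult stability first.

An order of maturation is interpretable only once we know what each slope measures. Signals recorded together can finish their rapid divergence at very different times. For healthy adults at preferred treadmill speed, this takes about 0.5–0.75 stride in vertical force and 1.5–2 strides in sideways centre of pressure. Fore-aft centre of pressure takes longer, perhaps through slow drift along the belt. A single stride thus passes one bend and misses the others. Children and joint angles need their own inspection.

Begin with a few children across the age range. Plot every log divergence curve until it levels off, and superimpose step, stride and 10–90%-of-maximum fits. The third is serviceable, although greater reliability should not be presumed. Its limits require an explicit definition, since units displace log curves; a reasonable first attempt uses the first crossings of 10% and 90% of the start-to-maximum rise. State the curve length too.

Retain one stride only if it falls within every rapid rise and small adjustments leave slopes nearly unchanged. Otherwise, fit each signal's rise and report the age trends both ways.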